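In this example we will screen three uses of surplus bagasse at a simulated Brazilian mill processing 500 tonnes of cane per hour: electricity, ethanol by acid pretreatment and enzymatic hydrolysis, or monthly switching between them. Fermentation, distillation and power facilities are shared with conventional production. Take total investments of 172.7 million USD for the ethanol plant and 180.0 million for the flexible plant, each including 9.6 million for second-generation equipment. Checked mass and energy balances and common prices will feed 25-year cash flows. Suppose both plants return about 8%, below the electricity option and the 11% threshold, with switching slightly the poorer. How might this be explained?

Bagasse first fuels the mill's steam supply, and only the surplus is available for other uses. Burning it yields saleable electricity at little running cost. Converting it to ethanol consumes acid and enzymes, recovers only part of the carbohydrate as fermentable sugar, and requires more steam for pretreatment and distillation.

Second-generation equipment is only about 5 to 6% of either investment because so much is shared, so its cost alone is unlikely to explain the shortfall. The likelier explanation is that, at the assumed yields and prices, the extra ethanol earns too little after operating costs to replace the electricity sales forgone.

Switching captures the better margin each month, but requires capacity for both routes, with some always idle. The flexible plant costs 7.3 million USD more, which needs roughly 0.7 million USD of extra annual cash flow to earn 8% over 25 years. Its slightly lower return means that switching gains less than this. Electricity is therefore the best of the three uses under these assumptions.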